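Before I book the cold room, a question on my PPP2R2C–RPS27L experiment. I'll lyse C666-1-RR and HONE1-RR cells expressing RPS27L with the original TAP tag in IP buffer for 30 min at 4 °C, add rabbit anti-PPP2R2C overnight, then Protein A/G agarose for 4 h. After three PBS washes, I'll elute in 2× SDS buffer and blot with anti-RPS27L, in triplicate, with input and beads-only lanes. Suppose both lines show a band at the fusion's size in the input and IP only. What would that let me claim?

I'll start with what is attached to RPS27L. The original TAP tag contains a calmodulin-binding peptide, a TEV site and two IgG-binding domains from Protein A. Those domains bind rabbit IgG strongly through its Fc region, so overnight my anti-PPP2R2C can capture the fusion directly, whether or not PPP2R2C is present. Protein A/G agarose then collects the antibody, which has two heavy chains available for binding. PBS washes will leave that complex intact, and SDS will release the fusion.

This is essentially how the tag is designed to be purified, so I'd expect it to explain the whole band. The beads-only lane contains no rabbit IgG and would stay blank. That blank argues against the basic ribosomal protein sticking to agarose, but cannot test binding to the antibody. Both cell lines would reproduce the same artefact.

On the blot, the tag can also bind the detection antibodies, amplifying even slight carryover. Rabbit light chain, near 25 kDa, could be confused with the roughly 30 kDa fusion, although that is a smaller concern.

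I could therefore claim that the fusion is expressed and recovered with this antibody, but not that it associates with PPP2R2C. Before booking, I'd switch to endogenous, FLAG-tagged or HA-tagged RPS27L and include matched nonimmune rabbit IgG, ideally with PPP2R2C-depleted lysate too. With the current construct, I'd expect nonimmune IgG to pull down the same band. Recovery that depends on PPP2R2C without the Protein A domains would support association, though not necessarily direct binding.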